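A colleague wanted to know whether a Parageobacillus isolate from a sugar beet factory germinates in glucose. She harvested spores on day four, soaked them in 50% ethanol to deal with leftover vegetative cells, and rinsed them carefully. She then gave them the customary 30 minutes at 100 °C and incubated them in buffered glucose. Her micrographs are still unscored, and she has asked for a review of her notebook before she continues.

The problem is that she heated spores that ethanol had already activated. Either treatment works by itself, but in this sequence they can leave no more than about one spore in twenty germinating in sugar. Careful rinsing offers no protection. A field of bright spores would therefore say little about her isolate's abilities.

She should repeat the work as follows.

First, she should raise three separate crops at 55 °C, keeping her four-day harvest. Crops only one or two days old, or grown 5 °C off target, may not respond, and week-old spores may stop responding to lactose.

Second, she should wash each crop in water and quarter it. One share receives nothing further. Another gets 50% ethanol for an hour at 25 °C and four water washes, with no heat activation. A third never meets ethanol and gets 100 °C for 30 minutes, then ice. The last repeats her original sequence as a control. The loss has been documented in only one laboratory, so it is worth confirming in her isolate.

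Third, every share goes into buffer at 55 °C, both with and without 100 mM glucose. She should inspect 100–150 spores by phase contrast at the outset and four hours later, taking grey and dark spores as germinated. A fraction p from n spores carries a standard error of √[p(1−p)/n], and readings under roughly 5% are below quantification.

Fourth, she should judge the isolate by the singly treated shares. A glucose-dependent rise in either answers her question, whereas the untreated and combined shares are expected to stay bright. Any failing share should go onto rich agar before being called dead, because failure in buffered sugar need not reflect lost viability.

Finally, she should adopt one working activation before attempting kinetics, and mark ethanol-cleaned tubes so that nobody boils them later.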